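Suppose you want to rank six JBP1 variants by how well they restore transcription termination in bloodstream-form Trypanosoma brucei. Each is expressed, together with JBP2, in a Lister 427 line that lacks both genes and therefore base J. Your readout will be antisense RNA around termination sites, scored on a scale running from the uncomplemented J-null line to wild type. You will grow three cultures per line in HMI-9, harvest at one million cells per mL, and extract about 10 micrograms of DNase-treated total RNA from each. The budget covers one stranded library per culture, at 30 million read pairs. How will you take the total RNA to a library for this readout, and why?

Your scale runs from wild type to the J-null line, and six variants must fit between them. In T. brucei that gap may be modest, because the histone variant H3.V also supports termination. The library therefore needs to preserve the contrast while collecting enough antisense reads.

Sequencing total RNA directly would spend nearly everything on ribosomal RNA, so you must either deplete that or select polyadenylated molecules. Depletion sounds safer at first, since aberrant transcripts might lack tails. But think about how trypanosomes process RNA. Polyadenylation is coupled to trans-splicing, which relies on fairly simple pyrimidine-rich signals. A polymerase running past its stop should meet usable signals, so I expect a useful share of readthrough RNA to acquire tails. Ranking needs only that share to be similar across lines, and these lines have the same processing machinery.

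Depletion would retain untailed molecules, but these include nascent RNA near normal stops, which could raise the wild-type baseline. It also needs probes suited to the divergent, fragmented trypanosome ribosomal RNA, and uneven removal would cost you reads.

Would depth change the choice? At three million pairs, counting noise could swamp individual sites. At three hundred million, differences among cultures would dominate and extra reads would buy little. Thirty million on this small genome should suffice if you pool responsive sites. Input behaves similarly, since a few nanograms would lose rare molecules, whereas gains level off around a microgram. Your harvest density is near the upper end of exponential growth, but acceptable when matched.

I would take one microgram from each culture through oligo(dT) selection, fragmentation, random priming and a dUTP stranded library, all in one batch. Before committing, use spare RNA to confirm by strand-specific RT-qPCR that the selected fraction separates J-null from wild type at a few termination sites. I am fairly confident that this will give a usable scale, although it measures processed readthrough RNA and closely matched variants may remain tied.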